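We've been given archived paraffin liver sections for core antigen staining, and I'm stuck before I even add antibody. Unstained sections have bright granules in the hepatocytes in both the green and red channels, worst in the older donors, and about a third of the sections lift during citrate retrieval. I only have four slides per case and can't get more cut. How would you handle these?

I'd switch to chromogenic staining, which is routine for core antigen and sidesteps the fluorescence. Those granules are almost certainly lipofuscin, which accumulates with age and glows across channels. Use an HRP polymer kit after 10 minutes in 3% hydrogen peroxide, avoiding biotin systems because liver is rich in biotin. Lipofuscin is yellow-brown, so a red chromogen such as AEC, mounted in aqueous medium, is easier to read than DAB.

The lifting is most likely from poor adhesion combined with boiling. Bake the slides at 60°C for one to two hours before dewaxing, then retrieve in citrate pH 6 in a water bath at 90 to 95°C for 20 minutes. Let them cool in the buffer and wash gently. If they still lift, try 70°C overnight. Check whether the slides are charged, since plain glass may not tolerate much heat. Some core antibodies work without retrieval, so test that too.

Work this out on spare HBV-positive and negative liver, ideally of similar age and fixation, comparing retrieval conditions and two or three antibody dilutions. Your pathology department may have some. Then use one slide per case for core and one for a negative control, keeping two in reserve. Run a few cases first, with a known positive alongside, because old cut sections can lose antigenicity and give false negatives.

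If you need fluorescence for co-staining, put core in far-red and quench with 0.1% Sudan Black B in 70% ethanol, filtered, for 10 to 20 minutes after the secondary. TrueBlack is the better choice if Sudan Black gives you far-red background. With either, avoid detergent afterwards and use an aqueous mountant. Leave one channel unstained, so that any granule also appearing there can be discounted.

The unstained sections you've already examined can still be stained if they're intact, so use them for your first trial. Photograph each result promptly, as AEC can fade.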